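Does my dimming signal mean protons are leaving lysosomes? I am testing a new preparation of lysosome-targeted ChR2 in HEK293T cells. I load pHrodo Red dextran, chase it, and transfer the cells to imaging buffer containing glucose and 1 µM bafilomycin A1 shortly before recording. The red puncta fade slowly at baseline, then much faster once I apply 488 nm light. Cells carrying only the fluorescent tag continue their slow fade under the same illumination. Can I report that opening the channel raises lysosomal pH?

The bafilomycin in your buffer is the deciding detail, and it means your straightforward reading is right. V-ATPase is blocked, so opening a proton-conducting channel lets the remaining gradient run down. Since pHrodo dims as pH rises, the faster fade indicates alkalinisation.

That reasoning fails when V-ATPase is running. In untreated HEK293T cells, lysosomal ChR2 acidifies the lumen, perhaps because cation efflux relieves the voltage opposing the pump. Someone wanting to raise pH without inhibitors would need the chloride pump NpHR3.0 and 594 nm light. Your cells cannot respond with extra pumping, so you can keep ChR2 and proceed as usual.

1. Keep dye loading consistent. A suitable schedule is 10 µg/ml for six hours, followed by a one-hour chase.
2. Match the interval between adding bafilomycin and recording across dishes. The drug itself lets acidity decay, and a long wait leaves less gradient to release.
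3. Record a baseline in the red channel, then stimulate at 488 nm. Stay with pHrodo, because imaging pHluorin would open ChR2 during the baseline.
4. Use the lowest laser power that produces a clear response, and illuminate the tag-only cells identically.
5. Calculate F/F0 for each cell by subtracting background and dividing by the background-subtracted prestimulation value.
6. Plot both groups together and compare their declines across independent cultures. The slow control fade probably reflects passive leak and some bleaching. The additional decline is the effect associated with ChR2.
7. If you want to confirm that the response requires ion flow, include a nonconducting opsin. Calibrate the dye if you want to quote pH units.

You can report that activating lysosomal ChR2 raises luminal pH in bafilomycin-treated HEK293T cells. Keep the treatment in that sentence, since the conclusion depends on it.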